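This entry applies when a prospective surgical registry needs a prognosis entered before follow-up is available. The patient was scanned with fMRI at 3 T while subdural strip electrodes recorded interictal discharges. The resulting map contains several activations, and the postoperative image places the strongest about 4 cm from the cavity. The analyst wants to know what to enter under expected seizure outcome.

Check whether any other significant cluster was resected before entering anything. If one was, enter "indeterminate", however distant the strongest peak. Enter "suggests poor outcome" only if none was. A peak just outside the cavity, within 2 cm and with its cluster overlapping, is likewise indeterminate.

Distance alone misleads because good outcomes are common after removal of a secondary cluster. Implanted contacts suppress signal for nearly 2 cm around them, which may split or weaken the relevant response. Rules borrowed from scalp recordings make no allowance for this.

Confirm also that the map qualifies for interpretation. Using positive responses at z > 3.1 and cluster P < 0.01, the two leading cluster peaks must give 0.0813·z1 + 0.6135·(z1 − z2) > 1. Review all the patient's qualifying maps, and see whether the label survives other thresholds.

Findings are sparse and inconsistent across centres, so audit the registry after a year of follow-up. Compare peak-resected with nothing-resected maps by Fisher's exact test on Engel I–II versus III–IV, and list each intermediate group's outcomes separately.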